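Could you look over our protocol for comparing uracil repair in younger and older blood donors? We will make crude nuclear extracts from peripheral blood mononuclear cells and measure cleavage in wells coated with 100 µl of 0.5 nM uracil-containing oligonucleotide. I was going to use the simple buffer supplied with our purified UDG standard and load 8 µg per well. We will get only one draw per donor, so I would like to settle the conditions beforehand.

Make one change before you use any donor material: supplement the reaction with herring sperm DNA at a final 1 µg/ml, in the standards as well as the samples.

A crude extract can contain ample UDG and still stop it from working on plate-bound DNA. With HepG2 nuclear extract and no competitor, cleavage is poor at small loads and poorer at large ones. The standard curve remains normal, so a similar effect in your samples could pass for poor repair in a donor. With competitor, mononuclear cell extract gives activity proportional to protein up to at least 10 µg per well, and purified UDG is unimpaired. The dose suits your coating conditions.

Use spare pooled extract for one setup plate. Load 0.3, 1, 4, 8 and 10 µg, each with and without the herring DNA. Include purified UDG in both buffers, plus wells coated with a uracil-free oligonucleotide to measure nonspecific cutting. This shows how much difference competitor makes in your preparations.

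Once that plate confirms proportional, uracil-dependent cleavage and matching standards, assay every donor at 8 µg in the supplemented buffer.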